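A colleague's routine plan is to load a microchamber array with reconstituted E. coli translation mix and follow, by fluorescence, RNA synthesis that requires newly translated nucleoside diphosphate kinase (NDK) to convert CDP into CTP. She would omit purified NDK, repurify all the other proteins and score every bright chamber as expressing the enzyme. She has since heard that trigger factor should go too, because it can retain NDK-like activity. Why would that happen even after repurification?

Why the activity persists is unsettled. Its likely source is host NDK carried through purification, since traces of enzyme turn over substantial substrate. It could instead be adenylate kinase, which makes ATP from ADP alone and so mimics NDK in an ATP assay. Omitting trigger factor removes its contaminant either way, though in the second case CTP formation from CDP might not fall.

Her plan does need changing. Trigger factor preparations can carry high NDK-like activity that stringent repurification fails to reduce. This is established for one laboratory's preparation and protocol, and she should treat hers as a possible carrier. Dividing the mix among chambers does nothing to clean it, so brightness alone does not demonstrate expression.

The main correction is to leave the chaperone out, since peptide synthesis proceeds without it. She should keep her repurification of the other proteins, using two affinity columns in succession with stringent buffer.

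She also needs washed ribosomes. The base buffer is 20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. She should dilute them 20-fold in base containing 0.33 M KCl, 1% Triton X-100 and 1 mM DTT, spin at 150,000 g for 2 h at 4°C, rinse the pellet, dissolve it in base with 30 mM KCl, and repeat. Three rounds of tenfold dilution in low-salt buffer and concentration on a 30 kDa filter finish the job. Going by bench experience, she should expect less translation afterward.

Any lingering source can be traced by holding each component, at twice working concentration, for 2 h at 37°C with 2.5 mM ADP, with and without 1.25 mM CTP, in 100 mM HEPES-KOH pH 7.6, 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. CTP-dependent ATP is read against a blank and 1.6 and 16 nM NDK.

She should load the cleaned, trigger-factor-free mix with and without NDK mRNA, expect some residual signal without it, and set her brightness threshold above that signal.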